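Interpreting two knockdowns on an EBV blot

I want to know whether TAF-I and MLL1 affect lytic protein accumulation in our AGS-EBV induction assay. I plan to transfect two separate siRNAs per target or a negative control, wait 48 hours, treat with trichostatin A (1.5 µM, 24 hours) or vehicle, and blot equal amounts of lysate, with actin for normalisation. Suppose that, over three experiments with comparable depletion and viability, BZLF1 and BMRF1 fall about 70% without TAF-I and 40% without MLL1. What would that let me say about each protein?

Timing is the first thing I'd weigh. siRNA usually lowers its message within a day and suppresses it for roughly four to six days, so your induction at 48 to 72 hours falls inside that window. Protein loss can lag, but you have comparable depletion. Trichostatin A raises histone acetylation within hours, and 1.5 µM is roughly a hundred times or more its inhibitory concentration for sensitive deacetylases in vitro. It is unlikely to become limiting, and 24 hours allows both BZLF1 and BMRF1 to accumulate. Toxicity could lower both, but losing 40 to 70% that way should show in your viability measurements.

Blot saturation could distort the sizes. You are comparing about 30% and 60% of control signal, a total range of little over threefold, which an unsaturated exposure handles easily. Saturated viral bands would tend to understate the decreases. Saturated actin could hide unequal loading, but errors of roughly 10 to 20% would not explain these results. A dilution series of induced control lysate would confirm the range.

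The more important limit is that equal depletion need not mean equal loss of function. If roughly 20% of each protein remains, that might sustain much of the activity of an enzyme such as MLL1 while leaving a histone chaperone in short supply. This could readily account for a twofold difference in remaining signal, although it would not undermine either effect.

Provided both siRNAs per target agree, you could say that TAF-I and MLL1 each promote BZLF1 and BMRF1 accumulation after trichostatin A induction, with TAF-I depletion having the larger effect under these conditions. That does not rank their intrinsic importance or show that they act together or directly on viral promoters. Because BZLF1 activates BMRF1, both decreases could stem from one effect on BZLF1. Measuring BZLF1 mRNA and promoter occupancy would be the next step.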